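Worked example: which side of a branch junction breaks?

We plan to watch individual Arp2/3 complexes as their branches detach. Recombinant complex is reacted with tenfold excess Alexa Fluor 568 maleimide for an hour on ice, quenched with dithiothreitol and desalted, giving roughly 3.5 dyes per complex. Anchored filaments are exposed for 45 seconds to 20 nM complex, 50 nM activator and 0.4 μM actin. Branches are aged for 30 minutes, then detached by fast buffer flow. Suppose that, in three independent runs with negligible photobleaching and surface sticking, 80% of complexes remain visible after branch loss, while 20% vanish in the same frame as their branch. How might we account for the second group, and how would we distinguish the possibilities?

A complex that vanishes with its branch either left on the daughter, following rupture at the mother interface, or lost its daughter first and dissociated before the next frame. Bleaching and sticking controls cannot separate these routes, so assigning all 20% to the first could be wrong. If retained complexes linger for many frames with a single lifetime, few departures will be missed. However, a short-lived state is plausible, because aged complexes carry ADP and may leave before reloading ATP.

Those controls would also miss dyes weakening an interface. Labelled complexes that nucleate branches lasting 30 minutes are unlikely to be grossly defective, although the proportions could shift. Similar debranching rates for unlabelled complex under the same flow, and similar initial brightness in both groups, would make this explanation remote.

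The daughter side therefore breaks in at least 80% of observed events, and 20% is an upper limit for mother-side rupture. To divide that group, image actin and complex simultaneously at much higher speed, keeping force constant. Sequential loss will reveal brief dwells on the mother and a shrinking same-frame fraction. Mother-side rupture predicts a persistent fraction and is demonstrated by dye on the departing daughter's pointed end, if it can be caught before washing away.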